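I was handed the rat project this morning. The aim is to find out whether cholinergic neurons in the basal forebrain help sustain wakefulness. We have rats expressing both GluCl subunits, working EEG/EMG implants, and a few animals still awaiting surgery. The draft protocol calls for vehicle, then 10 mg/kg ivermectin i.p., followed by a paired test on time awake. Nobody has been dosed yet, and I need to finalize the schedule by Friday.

What would that paired test contain? It would lump silencing together with whatever ivermectin does to a rat. In mice, 10 mg/kg alone can raise wakefulness and lower NREM and REM sleep. I expect silencing to reduce wakefulness, so a similar drug effect could cancel my result or even make these cells look sleep-promoting. The dose has to be settled first.

I can't just choose a tiny one. For mice, 5 mg/kg seems able to silence cells while sparing control sleep, but 2.5 mg/kg may be too little. That guidance is thinly supported, and I can't assume it holds in rats or in this cell type.

My schedule will run as follows.

1. I'll give the unoperated rats the same surgery with β alone, so they have no functional channel, and order more if needed.
2. I'll record their baseline for 24 hours, then at least 48 hours after each candidate dose. I'll start at 5 mg/kg, subject to our vet's advice on tolerability. A shift in any state disqualifies a dose. A nonsignificant result isn't enough either, because the intervals must exclude changes as large as the one I'm looking for.
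3. I'll check second-day silencing in a few two-subunit rats, staining for c-Fos and choline acetyltransferase against vehicle-treated counterparts.
4. Both groups will get vehicle and then ivermectin at the same circadian time, with four days of recording. I'll keep every day's light and dark phases apart, since the effect might emerge late or only at night.
5. My estimate will be (ivermectin − vehicle) in two-subunit rats minus (ivermectin − vehicle) in β-only rats, tested as a group × treatment interaction.
6. If we add sleep deprivation, the β-only rats will go through it with the drug too.

If no dose both spares control sleep and silences the cells, I'll propose another silencing tool.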